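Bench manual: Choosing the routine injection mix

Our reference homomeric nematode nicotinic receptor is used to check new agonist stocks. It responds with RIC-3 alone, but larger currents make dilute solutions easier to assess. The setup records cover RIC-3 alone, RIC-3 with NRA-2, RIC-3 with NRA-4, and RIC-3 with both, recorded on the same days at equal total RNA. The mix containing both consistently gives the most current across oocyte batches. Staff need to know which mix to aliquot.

Use RIC-3 with both NRA proteins.

1. Aliquot the full mix at the recorded doses. Combining helpers can suppress current, which matters when a pool is adopted or rejected without testing its members. Here the pair already outperforms each single addition, so no further screening is needed.
2. Inject and record on the usual schedule, because current size changes with time after injection.
3. Label the aliquots with this receptor's name, since the benefit has been established for this receptor and may not carry over to another.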